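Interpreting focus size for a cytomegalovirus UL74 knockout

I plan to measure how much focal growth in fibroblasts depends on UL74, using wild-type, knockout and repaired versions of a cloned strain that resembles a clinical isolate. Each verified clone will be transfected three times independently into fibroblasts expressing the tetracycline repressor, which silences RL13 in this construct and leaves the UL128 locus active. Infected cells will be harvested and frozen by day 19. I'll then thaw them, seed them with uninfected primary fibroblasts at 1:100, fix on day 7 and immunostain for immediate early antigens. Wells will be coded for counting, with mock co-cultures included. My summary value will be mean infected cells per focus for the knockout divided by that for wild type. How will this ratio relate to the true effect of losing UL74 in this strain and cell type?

The detail that stands out is that the UL128 locus stays active during reconstitution. Both this locus and RL13 hinder growth in fibroblasts, so cultures tend to select mutants in them. A UL128 locus mutant would release more cell-free virus, whose infectivity depends on the UL74 product, glycoprotein O. It could therefore enlarge wild-type foci preferentially and exaggerate the knockout's defect.

For that to shift your mean appreciably, a new mutant would have to become a substantial share of the population. You start from verified clones, and 19 days allows only roughly four to six replication cycles. Takeover by UL128 locus mutants usually requires longer propagation, particularly when infected cells are carried forward instead of supernatant. RL13, the faster of the two to mutate, is silenced during this period, which removes most of the selection against it. It comes back on in the primary cells, but seven days of growth from single infected cells gives a new mutant little opportunity. An early chance mutation would also tend to show up as one discordant transfection among the three.

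Your ratio should therefore be a good estimate, within experimental scatter, of the true effect of losing UL74 on focal growth with RL13 and the UL128 locus expressed. A ratio of 0.6, for example, would mean about 40% fewer infected cells per focus, and a repaired-to-wild-type ratio near 1 would assign that loss to UL74.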